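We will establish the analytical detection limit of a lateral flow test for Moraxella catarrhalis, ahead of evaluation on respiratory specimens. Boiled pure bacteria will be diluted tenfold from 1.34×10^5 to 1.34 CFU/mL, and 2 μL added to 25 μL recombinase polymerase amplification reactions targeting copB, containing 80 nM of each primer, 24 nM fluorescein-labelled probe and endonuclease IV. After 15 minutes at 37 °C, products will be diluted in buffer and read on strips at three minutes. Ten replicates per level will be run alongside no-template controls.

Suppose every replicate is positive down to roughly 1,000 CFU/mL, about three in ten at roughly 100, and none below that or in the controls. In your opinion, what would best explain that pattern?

It helps to convert the concentrations into what enters each tube. With 2 μL, 1,340 CFU/mL delivers an average of 2.7 CFU, 134 CFU/mL delivers 0.27, and 13.4 CFU/mL delivers 0.027. Poisson sampling gives chances of about 93%, 24% and 3% that a tube receives at least one. Ten, three and zero positives out of ten fit those figures well.

One caution is that a CFU is not a genome. Moraxella forms pairs and clumps, and dead cells also contribute DNA, so boiling may release several copB copies per CFU. If there were ten freely dispersed, efficiently amplified copies per CFU, nearly all tubes at 134 CFU/mL would be positive. Your pattern suggests about one detectable unit per CFU, although it cannot prove that every single copy amplifies.

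Competition from other microbes' DNA could matter in respiratory specimens, but it cannot explain this series, which contains only pure culture. Trace reagent DNA is far too scarce to compete. Sporadic contamination or probe artefacts are also poor explanations, because they should appear in the lowest dilutions and controls too.

The best explanation is random sampling of very few targets by an assay working close to the limit set by its input volume. Most negatives at 134 CFU/mL probably received no template. I would report 1.34 × 10^3 CFU/mL, about 2.7 CFU per reaction, as the lowest tested level detected in all ten replicates. Intermediate dilutions would refine the 95% limit, which is likely near 1,500 CFU/mL. Improving on that would mainly require more sample or a concentration step.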